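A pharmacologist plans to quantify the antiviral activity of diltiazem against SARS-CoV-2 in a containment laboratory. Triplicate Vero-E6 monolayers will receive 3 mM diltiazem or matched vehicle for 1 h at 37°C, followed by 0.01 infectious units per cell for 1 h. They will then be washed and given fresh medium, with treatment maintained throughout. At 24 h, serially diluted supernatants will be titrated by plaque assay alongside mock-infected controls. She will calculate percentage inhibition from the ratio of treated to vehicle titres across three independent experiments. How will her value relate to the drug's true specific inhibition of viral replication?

A ratio of treated to vehicle titres isolates antiviral activity only if both monolayers remain equally able to support a virus. Matching the vehicle cancels solvent and handling effects, but any injury caused by the drug falls on the treated wells alone.

The concentration is therefore decisive. Diltiazem blocks L-type calcium channels in roughly the low micromolar range. It is also a lipophilic weak base that accumulates in lysosomes and, at high concentrations, disrupts membranes and mitochondria. Toxicity in cultured cells over a day is expected at roughly several hundred micromolar. At 3 mM, maintained for about 26 hours, most of the monolayer will probably round up, detach or die. Losing 90% of productive cells would by itself give about 90% apparent inhibition, and damage on that scale is likely here.

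The plaque assay would not expose this, because it counts infectious virus in the supernatant without showing why there is little. Mock-infected wells would help only if they received the drug and were assessed for viability.

Drug carried into the plaque assay is another unmatched factor. A tenfold dilution still contains 300 µM, which could affect the indicator cells, whereas a thousandfold dilution contains only 3 µM. Carryover could thus obscure a small residual titre, but is secondary to loss of the producer cells.

Her value will probably approach 100% and overstate specific inhibition, since much the same result would appear if diltiazem had no antiviral action. A real effect may exist, but its size cannot be recovered from this measurement. She should test a range of roughly 1 to 300 µM, measure viability in uninfected cells under identical exposure, and interpret titre reductions only where viability remains around 90% or better. Extending the viability curve upwards would allow her to report CC50, EC50 and the selectivity index.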